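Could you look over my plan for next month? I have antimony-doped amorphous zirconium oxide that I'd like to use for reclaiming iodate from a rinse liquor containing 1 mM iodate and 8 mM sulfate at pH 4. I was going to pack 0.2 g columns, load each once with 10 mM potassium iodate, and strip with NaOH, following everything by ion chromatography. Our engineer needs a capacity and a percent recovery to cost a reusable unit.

Please load the rinse liquor itself, at pH 4, and plan on four cycles. Your pure solution would give the engineer a capacity many times too high, probably approaching tenfold. It would also leave a tenth to a fifth of the load stuck, although liquors like yours usually strip completely.

Start with fresh columns and keep feeding until the iodate coming out holds steady at the incoming concentration. Follow with about 15 mL of deionized water. Everything you fed, less the iodate in the effluent and that rinse, is your bound amount. Elute with 0.1 M NaOH until release is negligible, and divide what you collect by the bound amount. If some seems missing, assay a spent bed for iodine.

To reset a column, wash it, feed 0.1 M HCl until the pH is the same at both ends, and give it a short water rinse. This restores full uptake with sulfate-rich feeds.

Your doped oxide may bind and return less on its first use, even with sulfate present. Send that cycle separately as start-up performance, and cost routine operation from cycles two to four.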